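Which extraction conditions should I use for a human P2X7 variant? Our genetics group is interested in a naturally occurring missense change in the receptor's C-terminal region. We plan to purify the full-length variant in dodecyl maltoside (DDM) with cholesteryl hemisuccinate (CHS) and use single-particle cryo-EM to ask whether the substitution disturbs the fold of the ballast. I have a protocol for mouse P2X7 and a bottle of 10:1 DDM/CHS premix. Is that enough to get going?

Start by extracting in 40 mM DDM with about 17 mM CHS Tris salt, and prepare wild-type human receptor the same way as your reference. For wild type, this gives maps containing the cytoplasmic domain in both the apo closed and ATP-bound open states. It may not transfer to your variant, which is why the reference matters.

The trouble with borrowing rodent conditions is that wild-type human P2X7, unlike mouse or rat, can give weak cytoplasmic density when prepared at low CHS. Some particles show the cap, C-cys anchor and ballast, while others look almost identical elsewhere and show none of them. CHS has not been pinned down as the cause, but you could easily blame your substitution for something the normal receptor also does.

1. Make your own detergent mixture. You want roughly 2:1 DDM to CHS by weight, about twice the CHS in the 8 mM mouse recipe. At 40 mM DDM, your premix supplies only about a fifth of the suggested amount.
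2. Homogenize the membranes in Tris-buffered saline with 15% glycerol, then solubilize at the final concentrations above.
3. Do the affinity step in Tris-buffered saline, pH 8.0, with 5% glycerol, 1 mM DDM and 0.2 mM CHS.
4. Run size exclusion in 20 mM HEPES, pH 7.0, 100 mM NaCl and 0.5 mM DDM, leaving CHS out.
5. Process both datasets alike. If either has a faint intracellular end, run 3D classification focused there and look for proteolysis on a gel.
6. Refine the complete particles wherever you have enough of them.

If only the variant stays faint, that deserves follow-up, though it would not by itself demonstrate misfolding, since the variant might need different conditions. Put the premix aside, extract both proteins with about 17 mM CHS, and base your comparison of the ballast on their complete classes.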